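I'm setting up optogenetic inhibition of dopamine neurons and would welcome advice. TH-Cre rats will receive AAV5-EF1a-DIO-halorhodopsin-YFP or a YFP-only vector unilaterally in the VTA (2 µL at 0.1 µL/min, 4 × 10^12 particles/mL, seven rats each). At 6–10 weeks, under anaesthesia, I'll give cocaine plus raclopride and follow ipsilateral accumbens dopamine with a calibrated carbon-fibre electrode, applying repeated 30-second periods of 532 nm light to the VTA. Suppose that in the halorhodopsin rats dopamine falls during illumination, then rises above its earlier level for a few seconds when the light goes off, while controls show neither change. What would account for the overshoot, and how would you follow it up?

The overshoot most likely reflects rebound firing of dopamine neurons. Prolonged hyperpolarisation activates HCN channels and relieves T-type calcium channel inactivation, favouring bursts at light offset. Chloride loading and replenished vesicle stores may contribute, while cocaine and raclopride magnify the transient by blocking uptake and autoreceptor feedback.

Could Cre-independent expression in neighbouring cells explain it? Leak from DIO vectors is normally far too weak to drive substantial pump currents, and silencing local GABA neurons would tend to raise dopamine during illumination, opposite to your result.

Follow up by recording VTA units at light offset, varying illumination duration, and ramping the light down. Rebound should grow with longer inhibition and shrink with a gradual ramp.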